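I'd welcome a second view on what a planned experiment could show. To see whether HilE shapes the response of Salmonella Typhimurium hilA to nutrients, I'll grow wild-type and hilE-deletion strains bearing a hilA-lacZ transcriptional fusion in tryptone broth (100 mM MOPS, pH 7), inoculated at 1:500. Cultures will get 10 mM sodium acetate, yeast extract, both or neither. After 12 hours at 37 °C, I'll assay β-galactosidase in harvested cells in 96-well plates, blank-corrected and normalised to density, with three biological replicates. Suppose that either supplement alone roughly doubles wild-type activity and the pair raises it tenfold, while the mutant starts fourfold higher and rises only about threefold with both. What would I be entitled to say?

I'll put everything on one scale first. The wild type goes from 1 to about 2 with either supplement and to 10 with both, whereas independent effects would predict 3 if additive or 4 if multiplicative. The mutant goes from 4 to about 12, so the strains differ fourfold without supplements and hardly at all with both.

If my conclusion turned out wrong despite clean blanks, could the reporter be responsible? β-galactosidase is stable, so activity at 12 hours reflects accumulated synthesis and dilution, and yeast extract changes growth. But Salmonella has no native lacZ, the medium is strongly buffered, and the assay uses harvested cells normalised to density. I could imagine growth effects contributing to a twofold change. A general reporter effect would struggle to produce tenfold induction specifically with the pair, and should affect both strains similarly. I think it an unlikely explanation.

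The step I could more easily get wrong is interpreting the convergence at 10 and 12. Nutrients might relieve HilE repression, or they might activate HilD by another route until the promoter approaches its maximum. A mutant starting fourfold higher would show a smaller fold rise either way, and its absolute gain, 8 against 9, is almost unchanged. Linear reaction rates and diluted samples would exclude an assay ceiling, but not a biological one. This limits the mechanism I could claim while leaving the observed pattern intact.

I would say that acetate and yeast extract synergistically increase hilA transcriptional reporter activity, and that HilE widens the response range by keeping unsupplemented expression low. Its repression is largely overcome with both supplements, yet it is not required for induction, since the mutant still rises threefold. I would not claim that the nutrients act directly through HilE, and I would check the mutant's single-supplement values before saying that the synergy itself requires it.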